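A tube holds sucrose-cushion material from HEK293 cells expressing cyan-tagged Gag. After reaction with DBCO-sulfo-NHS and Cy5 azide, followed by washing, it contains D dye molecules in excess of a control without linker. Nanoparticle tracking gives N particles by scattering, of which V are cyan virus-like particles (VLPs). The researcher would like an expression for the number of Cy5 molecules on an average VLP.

A fluorimeter sums dye over every carrier. Here the carriers are V VLPs, averaging x dyes, and N − V extracellular vesicles, averaging E. Therefore

D = Vx + (N − V)E.

Dividing by N, and writing M = D/N and f = 1 − V/N, gives

M = (1 − f)x + fE.

The familiar answer, x = M, thus requires x = E. A common parent cell does not guarantee this. Vesicles can collect thousands of dyes while most VLPs remain undetectable, possibly because their membrane proteins differ, although that explanation is unconfirmed.

One equation cannot fix two unknowns, so E needs its own measurement. Obtain it from mock-transfected cultures of the same history, reacted identically at the same vesicle concentration. Then

x = (M − fE)/(1 − f).

Propagate the replicate errors. If E agrees with M/f, vesicles suffice to explain the signal, however large M is.

Because this substitutes mock vesicles for co-produced ones, test its prediction by imaging. When x is near zero, few cyan spots should have a Cy5 peak within 200 nm, although tens of dyes could escape detection.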